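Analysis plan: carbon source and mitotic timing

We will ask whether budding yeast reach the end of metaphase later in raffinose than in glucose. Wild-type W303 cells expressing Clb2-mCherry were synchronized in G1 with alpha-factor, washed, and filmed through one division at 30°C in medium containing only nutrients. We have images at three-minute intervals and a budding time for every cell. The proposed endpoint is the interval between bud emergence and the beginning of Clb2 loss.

Clb2 decline will be read as the normal end of metaphase. That reading fails after washout of a prolonged spindle poison, when many cells activate APC/C with Mad2 still on unattached kinetochores. Here the wash removed only pheromone, and spindles assembled undisturbed, so no Mad2 reporter is needed.

We will subtract background, average fluorescence across mother and bud, smooth each trace, and mark where it starts falling steadily. Intervals from budding will be compared between sugars, with independent cultures as replicates. Cells showing no decline will be reported separately.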